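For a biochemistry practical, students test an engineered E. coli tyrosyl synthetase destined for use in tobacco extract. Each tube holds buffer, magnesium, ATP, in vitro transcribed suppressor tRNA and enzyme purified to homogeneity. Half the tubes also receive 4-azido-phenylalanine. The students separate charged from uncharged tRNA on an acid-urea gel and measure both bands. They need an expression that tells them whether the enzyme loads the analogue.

Begin by listing what could produce the slower, charged band. In BY-2 extract, the list would include tobacco synthetases, which seem able to load this analogue and so make an inactive preparation look functional. These tubes contain a single enzyme and no extract. Charging that depends on the analogue can therefore be assigned to that enzyme.

Let A and U be the charged and uncharged band intensities after subtracting local background. Within the detector's linear range, each is proportional to the amount of RNA present. Dividing by their sum cancels differences in loading, giving the charged fraction:

f = A/(A + U).

Without analogue, f reflects band overlap and any charging with trace natural amino acids. The increase caused by the analogue is then:

Δf = f(with analogue) − f(without analogue).

Calculate this for replicate pairs, keeping samples cold and acidic to preserve the charge. A reproducibly positive Δf answers the students' question: the enzyme loads the analogue in this buffer. The ordinary paired comparison is all they need.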